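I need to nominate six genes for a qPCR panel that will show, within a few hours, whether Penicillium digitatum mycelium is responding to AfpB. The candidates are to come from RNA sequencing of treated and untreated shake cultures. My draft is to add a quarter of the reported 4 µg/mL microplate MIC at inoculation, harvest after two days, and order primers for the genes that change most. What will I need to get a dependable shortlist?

The shortlist depends on the cultures behind it, and my draft may not produce any treated mycelium. For one strain, and possibly others, AfpB added at inoculation stops measurable growth in shaken flasks at a sixteenth of the plate MIC. I was about to use four times that.

I could set the dose from flask growth instead. In that strain, 0.03 µg/mL gives about 0.05 g of fresh mycelium per flask, enough to sequence. But this is a culture missing roughly 95% of its biomass, and I could not distinguish AfpB's direct effects from stunting. Worse for my panel, some genes move in opposite directions under continuous and brief exposure. I might select a marker for rising when it actually falls in the first hours.

The panel is meant to detect an acute response, so I should sequence one.

First, I will inoculate 200 mL of quarter-strength potato dextrose broth with 10^6 conidia/mL in 1-L flasks. They will grow without AfpB for 48 hours at 25°C and 180 rpm.

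Second, I will add 1 µg/mL AfpB to half the flasks and the same volume of its solvent to the rest.

Third, I will harvest and freeze three treated and three control cultures at 1 hour, and again at 3 hours, making twelve flasks. I should not raise the dose just because the mycelium looks unaffected. In the known system, hundreds of genes respond with no visible change.

Fourth, I will compare each treatment with its time-matched control and rank genes that change strongly, consistently and in the same direction at both times.

Fifth, I will confirm the leading candidates by qPCR in fresh cultures of our own strain, treated the same way.

I will move the AfpB addition to 48 hours and choose all six genes from those brief exposures.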